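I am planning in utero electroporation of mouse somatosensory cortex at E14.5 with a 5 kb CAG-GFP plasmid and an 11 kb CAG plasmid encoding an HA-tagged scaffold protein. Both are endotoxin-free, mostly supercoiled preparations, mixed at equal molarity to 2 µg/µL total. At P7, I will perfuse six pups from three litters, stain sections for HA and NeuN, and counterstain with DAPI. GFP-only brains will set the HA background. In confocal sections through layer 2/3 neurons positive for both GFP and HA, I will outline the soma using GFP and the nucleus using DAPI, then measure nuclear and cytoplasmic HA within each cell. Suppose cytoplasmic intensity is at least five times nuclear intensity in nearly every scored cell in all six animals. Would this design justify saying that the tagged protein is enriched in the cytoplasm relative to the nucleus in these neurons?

Your claim compares two compartments of the same cell, which removes most of the variability of electroporation. The 11 kb plasmid may enter fewer cells than the 5 kb one, and copy number will differ between neurons. But you score only cells with both signals, and each supplies its own reference, so unequal delivery mainly affects how many cells you can measure. Very high expression could alter localization, although a pattern present in nearly every cell is unlikely to come from a few overloaded ones.

Could the nucleus look empty because antibodies failed to reach it? Your NeuN stain speaks to that, since NeuN is largely nuclear and its labelling shows that antibodies can enter nuclei in those sections. Selective masking of the HA epitope remains conceivable, but it would have to conceal at least four fifths of the nuclear signal to produce your result from equal concentrations, and nothing here suggests that. The GFP-only brains will show whether autofluorescence or nonspecific staining contributes to the cytoplasmic signal.

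The cytoplasm forms a fairly thin rim in these young neurons, so some blur across the boundaries is unavoidable. Confocal sectioning and the DAPI outline limit it, and what remains tends to dim the bright rim and brighten the nucleus. That would shrink a fivefold difference rather than create one. Drawing the outlines from GFP and DAPI also keeps the HA pattern from defining its own compartments. Agreement across six pups from three litters makes an odd perfusion or an unusual animal a poor explanation.

The tag and the CAG promoter would matter more if you were describing the endogenous scaffold, but your wording concerns the tagged protein in the neurons you examined. For that statement, I see no remaining problem that warrants another control. Go ahead as designed. With the result you describe, you can say confidently that the tagged protein is enriched in the somatic cytoplasm relative to the nucleus in these layer 2/3 neurons at P7.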